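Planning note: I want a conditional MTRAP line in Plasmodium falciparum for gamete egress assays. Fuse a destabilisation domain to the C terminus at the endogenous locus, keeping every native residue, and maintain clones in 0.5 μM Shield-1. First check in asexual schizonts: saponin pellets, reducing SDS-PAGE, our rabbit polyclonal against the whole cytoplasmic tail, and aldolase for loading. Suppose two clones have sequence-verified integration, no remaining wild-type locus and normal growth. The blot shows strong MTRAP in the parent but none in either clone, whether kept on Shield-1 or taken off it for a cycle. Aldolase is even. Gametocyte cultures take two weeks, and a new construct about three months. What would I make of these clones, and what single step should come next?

The parent gives a strong band and aldolase is even, so failed blotting or poor loading is unlikely. Aldolase does not establish schizont maturity, but staging differences would hardly erase the signal from every clone sample. Saponin pellets should retain a membrane protein whether tagged or not, and the added domain should merely shift its band.

Correct integration in two clones argues against a chance mutation, although both share any flaw in the design. Normal growth tells us little, since a protein needed for gamete egress need not support asexual replication.

Perhaps the fusion is degraded even with Shield-1. That is possible, particularly if the tag disrupts trafficking. Yet 0.5 μM is a reasonable concentration, and incomplete stabilisation would more naturally leave a faint band than nothing.

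Now consider what the antibody sees. In the parent, the tail ends in a free carboxyl group. In the clones, that same residue is joined to the tag. Keeping every residue therefore does not preserve every epitope, and neither SDS nor reduction restores the free end. A polyclonal serum usually tolerates tagging because it recognises several sites, but this tail is short, and one terminal epitope could dominate the response. Your blot would then look exactly like this, even if regulation worked perfectly.

Rebuilding would spend three months on that ambiguity, while egress assays would take two weeks and leave protein levels unknown.

I would keep the clones as candidate conditional lines whose fusion may be invisible to this serum. Next, blot the same samples, with and without Shield-1, using an antibody against the destabilisation domain and a known tagged protein as a positive control. A correctly sized band that weakens on withdrawal would justify starting gametocytes. I lean only modestly towards lost recognition over lost protein, but I am confident this blot should come first.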